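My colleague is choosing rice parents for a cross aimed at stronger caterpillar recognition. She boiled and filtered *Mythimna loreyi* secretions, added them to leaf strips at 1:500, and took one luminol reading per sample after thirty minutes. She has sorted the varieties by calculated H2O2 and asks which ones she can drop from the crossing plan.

No variety should be dropped on these readings. At 1:500, the secretions still suppress luminol emission enough to make a real leaf burst undetectable. The interference appears to come from small molecules, which boiling and filtering are unlikely to eliminate. A weaker dose would also mean less elicitor.

The essential change is dialysis. She should put unheated, clarified secretions in 3.5 kDa tubing and leave them overnight in plenty of cold water, replacing it several times. The liquid inside is then used at 1:100, with the dose increased in proportion to any swelling.

Before rescreening, she should measure how much light 2 µM H2O2 adds to the working-strength preparation without tissue, and divide by the gain in water. A ratio well under one calls for more dialysis.

Her single early reading should become a baseline plus readings at one, three and five hours. She can then rank varieties by their calibrated rise above their own water controls. That ranking will reflect responses to large elicitors, because small ones may be lost.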